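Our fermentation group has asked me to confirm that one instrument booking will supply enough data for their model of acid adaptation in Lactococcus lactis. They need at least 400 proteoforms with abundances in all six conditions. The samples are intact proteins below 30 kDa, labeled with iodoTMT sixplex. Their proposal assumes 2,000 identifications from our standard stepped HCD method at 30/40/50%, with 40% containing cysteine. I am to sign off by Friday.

I cannot count on 800 usable proteoforms. Sequencing energies release reporters poorly from intact proteins, so perhaps a quarter would have every channel, leaving 200. I will instead pair 25% CID for identification with 80% HCD for reporters. Allowing 30% fewer identifications and about 60% completeness gives 1,400 × 0.4 × 0.6, or roughly 340. That still falls short of the model's needs, so I should request time for fractionation. These rates are provisional, and I will measure completeness in a pilot before signing.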